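Crystal violet staining is meant to measure how much bacterial film coats a vial. The dye is dissolved in ethanol and read, but treated films can hold more back, hiding a real increase despite tight replicates. Whenever a procedure leaves target behind, repeating it only makes the shortfall more precise.

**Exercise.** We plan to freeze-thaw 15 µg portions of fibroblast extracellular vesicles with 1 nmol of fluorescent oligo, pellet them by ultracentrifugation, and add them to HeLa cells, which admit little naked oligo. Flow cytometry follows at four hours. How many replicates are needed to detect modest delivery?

**Solution.** Only what is recovered gets tested, so anything left behind lowers every replicate. The spin corresponds to the ethanol extraction, and vesicle-associated oligo to the stranded dye. A working carrier could look reproducibly inactive.

At this scale, one ultracentrifugation can remove nearly all vesicle-associated signal, probably through poor vesicle recovery. Acetic acid retrieves the dye, but no such rescue is established here. Unless recovery is verified, load in 20 µL and add the whole mixture to cells in a final 250 µL. Give control wells free oligo at the same 4 µM, wash the cells, and subtract the control fluorescence. Pilot this with independent preparations, and calculate the replicate number from the spread of those differences.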